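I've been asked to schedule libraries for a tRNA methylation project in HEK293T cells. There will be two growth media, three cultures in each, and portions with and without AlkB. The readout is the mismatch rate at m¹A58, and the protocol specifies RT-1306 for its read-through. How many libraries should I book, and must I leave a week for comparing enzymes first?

The count depends on whether the enzyme's credentials apply to this job. Credentials mislead when they come from one substrate and are trusted on another. With m³C, for instance, I couldn't assume that RT-1306 was best, since plain ProtoScript II, in its standard buffer with 1 mM dNTPs at 42 °C, reads through and appears to mutate slightly more.

My target, though, is m¹A, the very modification that RT-1306 was evolved to read. I am borrowing nothing. Copying from the 3′ end also reaches position 58 before any m³C in the anticodon loop or variable arm.

Two media, three cultures and two treatments make twelve libraries. I'll book those with RT-1306, and no comparison week.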